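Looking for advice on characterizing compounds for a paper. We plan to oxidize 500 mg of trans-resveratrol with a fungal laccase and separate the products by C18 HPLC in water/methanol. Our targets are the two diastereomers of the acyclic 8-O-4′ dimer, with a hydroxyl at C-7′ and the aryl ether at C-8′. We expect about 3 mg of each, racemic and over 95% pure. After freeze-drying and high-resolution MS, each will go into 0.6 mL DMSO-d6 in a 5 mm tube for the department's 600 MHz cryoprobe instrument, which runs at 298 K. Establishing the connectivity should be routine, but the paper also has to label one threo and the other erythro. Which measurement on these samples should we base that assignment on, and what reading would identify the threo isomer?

I would normally use the H-7′/H-8′ coupling and call the larger one threo. That rule depends on a hydrogen bond from the 7′ hydroxyl to the ether oxygen, which favors anti protons in threo and gauche protons in erythro. Here, 3 mg at about 472 g/mol gives roughly 11 mM compound in 14 M DMSO, a much stronger acceptor than an aryl ether. Sensitivity is ample, but I cannot count on that conformational control.

Taking typical limits of 9.5 Hz for anti and 2.5 Hz for gauche, anti populations of 40% and 50% give 5.3 and 6.0 Hz. A small energy change could reverse that order, and erythro has reason to adopt the anti form because it separates the two aryl rings. The couplings in DMSO therefore risk being too similar to assign safely.

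Would ROESY rescue this? It could for a dominant rotamer, but both isomers can populate forms with neighboring aryl rings, and short distances dominate the signal. Carbon-proton couplings are measurable at this concentration, but they average too, and are similar for the two anti forms.

I would rather restore the hydrogen bond. Methanol and acetone also compete for it, while five free phenols make adequate solubility in chloroform unlikely. Methylating the phenols should solve that without touching either stereocenter. Even 0.5 mg at an assumed 50% recovery gives about 0.9 mM, plenty for a cryoprobe proton spectrum.

I would reserve 0.5 mg of each before adding DMSO, methylate the phenols with trimethylsilyldiazomethane, and base the assignment on the H-7′/H-8′ coupling in dry, acid-free CDCl3. Threo is the isomer with the larger value, typically 7 to 8 Hz against about 3 to 5 Hz for erythro. I am fairly confident in that reading, provided each product retains its 7′ hydroxyl and the pair differs by about 2 Hz or more.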